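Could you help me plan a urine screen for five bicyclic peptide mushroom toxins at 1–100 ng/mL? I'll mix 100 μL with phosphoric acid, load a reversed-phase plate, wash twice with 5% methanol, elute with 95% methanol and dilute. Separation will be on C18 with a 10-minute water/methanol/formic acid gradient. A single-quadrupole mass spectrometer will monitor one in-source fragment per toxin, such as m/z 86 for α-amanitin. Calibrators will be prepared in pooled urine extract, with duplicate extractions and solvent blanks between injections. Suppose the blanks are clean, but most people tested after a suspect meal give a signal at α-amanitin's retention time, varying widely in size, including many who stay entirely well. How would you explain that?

Most of those signals are probably ordinary urine components that coelute with α-amanitin and also give m/z 86. Some people may have real toxin underneath, but this method cannot tell you which.

A single quadrupole selects no precursor before in-source fragmentation, so anything producing that nominal mass at that time is counted. The ion at m/z 86 is especially unselective because it is the immonium ion of leucine and isoleucine, formed from many urinary peptides, and some drugs give it too. Your general reversed-phase cleanup will retain many such compounds, and a ten-minute gradient cannot separate them all. They can easily swamp a toxin at 1–100 ng/mL, and they vary with diet and hydration, which fits variable peaks in people who stay well.

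Clean solvent blanks argue against carryover, but they contain no urine. Pooled calibrators cannot correct for a background that differs between people.

Run individual urines from ten or so unexposed people, along with the unspiked pool. I would expect many to show the peak. Then move to LC-MS/MS, selecting protonated α-amanitin near m/z 919.4 and requiring two product ions in the correct ratio, or use high-resolution MS. If you only have the single quadrupole, monitor the intact ion, recheck sensitivity and selectivity, and confirm positives elsewhere. Check the other four toxins likewise. Don't report the present peaks as positives, and don't delay treating suspected poisoning while awaiting confirmation.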